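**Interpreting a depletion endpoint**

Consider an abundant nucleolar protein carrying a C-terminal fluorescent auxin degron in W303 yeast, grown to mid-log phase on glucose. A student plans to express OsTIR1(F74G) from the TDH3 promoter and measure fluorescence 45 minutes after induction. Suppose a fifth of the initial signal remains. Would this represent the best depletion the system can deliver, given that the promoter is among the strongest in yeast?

It would not establish that. The moderate ADH1 promoter already supplies non-limiting receptor. TDH3 depletes no better, can increase loss before induction, and leaves a larger fraction of some targets.

The student should integrate one receptor copy under the shortened ADH1 promoter and compare both strains with a tagged strain lacking receptor. After subtracting background, divide every reading by the no-receptor value. A higher endpoint with TDH3 is a real penalty, while an equal endpoint from a lower start means only added basal loss. Choose ADH1 unless TDH3 leaves less target with acceptable basal loss.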